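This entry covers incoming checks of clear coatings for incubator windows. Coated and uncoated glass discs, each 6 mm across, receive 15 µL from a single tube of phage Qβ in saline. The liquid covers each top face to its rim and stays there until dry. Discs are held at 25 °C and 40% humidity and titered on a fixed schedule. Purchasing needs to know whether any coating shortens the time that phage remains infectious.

Compare the discs directly, keeping the same inoculum for every coating.

1. Record the starting density as the dose divided by 28 mm². Equal drops mislead when they spread to different extents, because virus packed into a smaller patch persists longer. Here the liquid wets the same full face on every disc, so density is already equal and needs no correction.
2. Keep all discs on the same schedule and in the same chamber until titers fall below detection. Temperature and humidity affect survival, and stopping early would leave the endpoint unknown.
3. Fit a curve to log titer versus log time for each coating. Omit the initial sample, since zero has no logarithm, and permit bending, since the decline need not be straight.
4. Give each coating's time to one shared detection limit, with a confidence interval. Using different limits would shift the endpoints artificially.
5. Report a clear reduction relative to uncoated glass as an effect of the coating, because spreading cannot explain it. State that the result applies to saline deposits, as soiled windows may behave differently.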